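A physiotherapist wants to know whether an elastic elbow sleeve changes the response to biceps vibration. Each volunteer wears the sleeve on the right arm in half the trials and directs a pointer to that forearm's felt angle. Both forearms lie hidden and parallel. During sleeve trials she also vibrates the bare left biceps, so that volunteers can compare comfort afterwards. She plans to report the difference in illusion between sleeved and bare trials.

Aligned forearms are not sensed independently: vibrating the other biceps subtracts an amount C, roughly 2–3°, from the judged arm's extension illusion.

If the bare illusion is B and the sleeve adds S, her sleeve trials give B + S − C. Subtraction leaves S − C, so an inert sleeve would appear to suppress the illusion.

To recover S, she should keep left vibration off throughout and rotate that forearm outward about 90° at equal elevation, where C nearly vanishes. Its size is only tentatively known, but she can measure it by comparing bare trials with and without left vibration.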